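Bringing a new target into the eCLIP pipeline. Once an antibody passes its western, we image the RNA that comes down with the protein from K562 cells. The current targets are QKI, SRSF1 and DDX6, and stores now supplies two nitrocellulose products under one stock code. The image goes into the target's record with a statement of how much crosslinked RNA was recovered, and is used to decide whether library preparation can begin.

Image every target beside a non-crosslinked control on the exact membrane product you will use for libraries. A crosslinked lane alone can overstate recovery, because nitrocellulose also keeps some free RNA. Allow for about a tenth of the signal, and occasionally a fifth or more. Few products have been characterized and the mechanism is unsettled, so rely on your own measurement.

1. Start both immunoprecipitations with the same amount of cells, so that UV is the only difference. Substitute biotinylated cytidine for the RNA adapter in the ligation to make the RNA detectable.
2. Load the pair on one gel, transfer, and detect by chemiluminescence. While two products are in stock, divide the samples between them, because retention on one does not predict retention on the other.
3. Measure the intended cut in both lanes on the same unsaturated image, since saturation shrinks the difference. Calculate (crosslinked signal − local background) / (control signal − local background). Its reciprocal approximates the fraction independent of UV.
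4. Troubleshoot values below about five, an informal threshold. A control lane that clears on the other product points to retention. Low signal throughout points to inefficient crosslinking or recovery, which needs a different remedy.
5. Screen input libraries for foreign sequences, because membranes can also bring their own RNA, and inputs acquire adapters only after transfer. A product can do well here and badly at step 3.
6. Make replicate libraries on both products before rejecting a membrane or dataset, because visible background seldom changes eCLIP profiles much. Compare peak enrichment over size-matched input, significant peak recovery, and repetitive and abundant RNA families. Differences no larger than those between replicates make distortion unlikely. Do not assume this for protocols lacking input normalization.
7. Record the product and ratio, and write "enriched for crosslinked RNA", so that readers allow for the remainder.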